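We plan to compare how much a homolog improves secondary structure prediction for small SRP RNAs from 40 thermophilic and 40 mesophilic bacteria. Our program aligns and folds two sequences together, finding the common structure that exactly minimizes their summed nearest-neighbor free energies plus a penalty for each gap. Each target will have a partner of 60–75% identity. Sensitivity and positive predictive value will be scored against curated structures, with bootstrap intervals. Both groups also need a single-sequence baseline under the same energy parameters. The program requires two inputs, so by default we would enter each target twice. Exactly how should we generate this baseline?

The baseline should be each target's minimum free energy structure under the energy model used for the paired predictions. Entering the target twice supplies this only if the second copy cannot change which structure wins.

The strongest way for that to fail would be an alignment out of register. A repetitive, GC-rich RNA, plausible among the thermophiles, might align with a shifted copy of itself and favor a different common fold. This possibility can be tested against the objective. Let E be the target's minimum free energy. Whatever the alignment, neither copy can have an energy below E, and the gap penalties cannot be negative, so no solution scores below 2E. The ungapped alignment, with both copies in the minimum free energy structure, scores exactly 2E. Since the program minimizes exactly, it must reach that score, which requires each copy to have energy E. A shifted alignment only adds penalties.

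Doubling the energies could matter if the program used Boltzmann probabilities, because it would sharpen the ensemble, but it leaves the position of a minimum unchanged. Identical inputs could also distort a covariation or conservation reward, but the stated objective contains neither. Several structures may tie at E, although any single-sequence minimizer faces the same ambiguity. None of this reasoning depends on base composition or growth temperature, so it holds for both groups.

A separate folding program would offer no improvement and could introduce differences in the treatment of dangling ends or multibranch loops, which would then be mistaken for an effect of the homolog.

Duplicating the input therefore carries no risk of biasing the baseline under this objective. Each target should be entered twice, as planned, with the same settings as its homolog run, and the structure of one copy scored against the curated reference.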